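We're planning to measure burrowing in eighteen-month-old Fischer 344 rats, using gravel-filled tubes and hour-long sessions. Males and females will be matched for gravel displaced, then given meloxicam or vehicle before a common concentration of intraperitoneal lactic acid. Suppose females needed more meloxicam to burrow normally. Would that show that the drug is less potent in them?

Your potency estimate depends on how strongly the opposing stimulus acts, and you have matched the groups only in its absence. A larger disturbance often takes more treatment to undo. If the acid hits your females harder, you would blame meloxicam for a difference in the challenge.

In young rats of this strain, 1.8% can depress maximal self-stimulation rate in females about as much as 5.4% does in males. A little evidence also suggests that 5.4% nearly abolishes female responding, without recovery to baseline in two weeks. This is unexplained, varies among labs, and may not extend to old rats burrowing.

Test it by increasing the concentration gradually within each sex, avoiding 5.4% in females. Settle on similar, partial losses of burrowing and verify full recovery before reuse. Then estimate potency separately for each sex, stating the acid concentration used.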